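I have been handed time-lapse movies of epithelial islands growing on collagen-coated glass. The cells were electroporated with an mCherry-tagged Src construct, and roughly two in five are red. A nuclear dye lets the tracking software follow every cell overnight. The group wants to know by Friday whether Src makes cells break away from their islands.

The natural first move is to compare breakaway rates for red and dark cells in each movie. But dark cells share junctions and medium with red ones, so they are exposed too. If Src mainly loosens the neighbors, red cells would look restrained even while the construct scatters the island. I could get the direction wrong.

I therefore need separate dishes electroporated with mCherry alone, matched for island size and red fraction. In each condition I will divide the cells that break away by the cells tracked. Then I will subtract the control fraction from the Src fraction three times: for all cells, dark cells and red cells. Subtraction works even if no control cell leaves. Each independent electroporation supplies one set of differences, and the whole-population result goes first in my report.

A dark cell might also have lost the plasmid or express it faintly. Until we mix labeled, never-electroporated cells with each kind of transfectant and track those, I will describe extra dark escapees only as consistent with an effect on neighbors.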